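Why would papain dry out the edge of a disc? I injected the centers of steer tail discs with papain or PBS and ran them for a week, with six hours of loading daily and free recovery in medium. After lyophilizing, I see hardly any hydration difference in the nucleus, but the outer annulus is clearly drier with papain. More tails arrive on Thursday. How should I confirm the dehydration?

First find out whether your PBS discs got wetter. Cultured outer annulus can swell beyond its native hydration while papain-treated tissue stays close to it, and two cultured groups cannot reveal that. Reports are limited and labs disagree, so use Thursday's tails to check it in your rig.

Randomly assign discs within each tail to day 0, PBS and papain. Wash them alike, sample day 0 at dissection, and harvest the others at one point in the loading cycle. Weigh about 50 mg per region immediately, dry to constant mass, and compute 100 × (wet − dry)/wet.

Estimate all three pairwise differences, with animal in the model and multiplicity-adjusted intervals. Papain below day 0 supports dehydration, and PBS above day 0 shows swelling. You may find both. Only call papain unchanged if its interval against day 0 fits inside a margin you chose beforehand, and do not read that as protection.

Also assay glycosaminoglycan in tissue and medium. A freely swollen nucleus can lose about half of it with barely any change in water.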